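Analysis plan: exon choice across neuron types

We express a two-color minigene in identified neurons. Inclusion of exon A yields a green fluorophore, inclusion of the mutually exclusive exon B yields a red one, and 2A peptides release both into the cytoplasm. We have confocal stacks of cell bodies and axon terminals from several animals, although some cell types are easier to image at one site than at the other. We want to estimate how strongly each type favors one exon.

The usual analysis takes red/green wherever the image is clearest, because splicing is nuclear and the fluorophores diffuse. This can turn a difference between imaging sites into an apparent difference between cell types. In larval fly motor neurons, terminals can favor the dominant exon more strongly than somata do. We will therefore compare somata only with somata, and terminals only with terminals.

1. We will add a construct with the colors exchanged. The upstream fluorophore must lack stop codons when read out of frame, so EGFP and mRFP1 are suitable and TagRFP-T is not.
2. We will image both compartments with both constructs at fixed settings, excluding mRFP1 aggregates.
3. Within each compartment, R1 will be red/green when B is red, and R2 will be green/red when B is green. The molar B:A reporter ratio is sqrt(R1 × R2). The relative detection efficiency of red is sqrt(R1/R2), which we will check for stability across cell types.
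4. For each construct, we will calculate D = log2[(B/A in terminals)/(B/A in somata)], with animals as replicates. An exon-linked shift keeps its sign after the swap, whereas a color artifact reverses it. The mean of the two D values estimates the color-independent shift, and half their difference estimates the color effect.
5. We will try sparser expression and vary the background estimate, since neighboring somata and errors in the dim channel could distort both constructs alike.

We predict the same favored exon at both sites, with a stronger bias in terminals. Tests will be two-sided because the evidence covers one gene and not every reporter shifts. No general conversion factor exists, and the cause is unknown. Our ratios describe accumulated fluorophores, so claims about native isoform proportions or location will require endogenous RNA measurements or isoform-specific tags.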